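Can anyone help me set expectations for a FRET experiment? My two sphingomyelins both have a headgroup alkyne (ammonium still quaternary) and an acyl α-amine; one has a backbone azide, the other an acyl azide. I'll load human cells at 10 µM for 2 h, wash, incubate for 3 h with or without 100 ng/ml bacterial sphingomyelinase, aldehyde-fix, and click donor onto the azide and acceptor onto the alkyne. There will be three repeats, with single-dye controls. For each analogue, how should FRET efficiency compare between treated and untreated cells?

In both analogues, the donor site lies on the ceramide portion and the acceptor site on the headgroup. Sphingomyelinase cuts between them, so either azide position should report cleavage.

The enzyme treatment was established with natural sphingomyelin and relies on a recognizable, accessible phosphocholine group. The modifications could slow hydrolysis, but the phosphodiester and quaternary ammonium remain, and the added groups are small. Hiding turnover throughout three hours with added enzyme would require severe impairment, which is unlikely. Lipid that stays internalized will escape the enzyme, limiting the size of the response.

Aldehyde fixation was developed for proteins and relies on amines, which natural sphingomyelin lacks in reactive form. Loss of the cleaved product would leave only intact, high-FRET molecules and conceal the change. Here, however, the acyl α-amine stays with the azide-bearing ceramide in both analogues, so the product is retained and contributes donor without an attached acceptor.

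FRET efficiency should therefore be lower in treated cells for both analogues, probably without reaching zero. Acceptor photobleaching should produce less donor brightening after treatment, or donor lifetime should be longer. Such donor-based measurements capture the cleaved population, although the two analogues need not fall by identical amounts.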